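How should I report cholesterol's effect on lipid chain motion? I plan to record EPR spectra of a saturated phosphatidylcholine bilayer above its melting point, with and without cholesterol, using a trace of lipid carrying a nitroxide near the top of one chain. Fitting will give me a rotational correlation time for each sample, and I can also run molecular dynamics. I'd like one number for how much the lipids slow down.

Best answer: Calculate the unlabelled lipid's own correlation time before you assign it the probe's slowdown. In simulated fluid DPPC, cholesterol strongly orders carbon 5 but barely changes that segment axis's effective time, while a nitroxide there slows about twofold. That rests on one force field, and results differ between labs, so test your bilayer.

Simulate it, label included, with and without cholesterol at your temperature. Follow matching unit axes u: the cross product of the nitroxide's two N–C bonds, and that of the host's two C–H bonds at the same carbon. Compute C(t) = ⟨P2(u(0)·u(t))⟩ over molecules and time origins, where P2(x) = (3x² − 1)/2, running longer if there is no plateau. Fit

C(t) = (1 − S²)[w exp(−t/τ1) + (1 − w) exp(−t/τ2)] + S².

Report the order S separately from the effective time wτ1 + (1 − w)τ2, with errors from independent runs.

If cholesterol changes probe and host times by the same factor within small errors, use your ratio for that condition. If the factors differ beyond error, report it as the probe's alone.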